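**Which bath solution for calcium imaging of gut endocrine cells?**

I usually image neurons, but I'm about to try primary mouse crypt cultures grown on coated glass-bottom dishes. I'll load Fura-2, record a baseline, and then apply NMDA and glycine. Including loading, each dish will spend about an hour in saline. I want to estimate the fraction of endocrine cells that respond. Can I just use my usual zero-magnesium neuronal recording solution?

Test it on spare dishes first. Established adherent gut crypts can detach rapidly in Mg²⁺-free buffer, and you could lose the cells you meant to score. How far this carries across coatings and salines is unsettled, so check yours. Integrins losing their magnesium-dependent hold is the likely reason, although cold solutions or pH drift might explain it instead.

Run the whole loading and imaging routine with 0 or 1.2 mM MgCl₂, keeping temperature, pH and solution changes alike. Leave control dishes in warm medium, and count attached crypts in the same fields beforehand and afterwards.

If both buffers retain healthy, responsive crypts, use your usual solution. If both lose more than the controls, correct the handling or coating and repeat. If only zero magnesium causes loss, try 1.2, 0.6, 0.3 and 0.1 mM, as no safe minimum is established. Residual magnesium can block many channels, so silent cells may still have receptors.

GLUTag cells tolerate Mg²⁺-free buffer, but they won't give you a responder fraction for primary cells. Image your crypts at the lowest concentration they tolerate.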